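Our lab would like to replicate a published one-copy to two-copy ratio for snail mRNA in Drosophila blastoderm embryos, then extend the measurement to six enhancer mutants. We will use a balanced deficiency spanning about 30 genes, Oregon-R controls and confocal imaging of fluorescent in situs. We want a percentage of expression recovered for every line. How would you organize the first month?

The snail ratio comes out about 0.25 higher when a deficiency like yours enters through the mother than when it enters through the father. That amounts to roughly 50 percentage points of recovery, so you could miss the published value simply by crossing the other way. Look up which direction it refers to.

Spend the month on wild type and one key mutant, each crossed in both directions. Always mate deficiency males to females of the genotype that produces the corresponding two-copy controls. Stain stage-matched embryos side by side, adding genotyped two-copy siblings from the wild-type crosses to see whether their signal moves too. For each cross, take R as the one-copy average over the two-copy average. Your percentage is 100 × (2R − 1).

The gap between wild type and a compensation-impaired enhancer mutant holds roughly steady across directions, so one consistent cross can serve for differences alone. You want amounts, however. List both values wherever they diverge, treat the paternal figure as your interim answer, and check any percentage that carries a conclusion against a precise deletion.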